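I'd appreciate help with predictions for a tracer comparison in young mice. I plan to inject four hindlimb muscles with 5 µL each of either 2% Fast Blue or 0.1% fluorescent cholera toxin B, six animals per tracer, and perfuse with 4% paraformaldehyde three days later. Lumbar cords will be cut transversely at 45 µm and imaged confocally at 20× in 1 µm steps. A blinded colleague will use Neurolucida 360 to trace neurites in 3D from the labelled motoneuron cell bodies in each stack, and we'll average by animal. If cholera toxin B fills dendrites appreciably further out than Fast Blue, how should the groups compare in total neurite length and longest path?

Neurolucida can follow a process only while it is visibly labelled and remains within the stack. Each traced dendrite therefore ends where the tracer fades or where it leaves the section or field. Fast Blue mainly shows the soma and proximal dendrites, whereas cholera toxin B binds GM1, is carried in vesicles and can outline more distal branches.

The thing to weigh is the 45 µm thickness, since motoneuron dendrites extend for hundreds of micrometres. From a soma in the middle of a section, a straight dendrite running 30° out of plane is cut after roughly 45 µm, and one at 10° after roughly 130 µm. Steeply angled dendrites will therefore look much the same with either tracer. To erase the difference, though, Fast Blue would have to fill nearly every dendrite to its cut end. Motoneurons send many dendrites close to the transverse plane, and these leave room for better filling to show. Both groups are also cut identically.

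You should therefore expect cholera toxin B to give both greater total neurite length and a greater longest path, with longest path mainly reflecting those in-plane dendrites. The gap will probably be smaller than it would be for whole cells. Express total length per traced soma so that the number of labelled cells doesn't drive it, compare the six animal means per tracer, and describe the values as labelled length within a 45 µm section.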